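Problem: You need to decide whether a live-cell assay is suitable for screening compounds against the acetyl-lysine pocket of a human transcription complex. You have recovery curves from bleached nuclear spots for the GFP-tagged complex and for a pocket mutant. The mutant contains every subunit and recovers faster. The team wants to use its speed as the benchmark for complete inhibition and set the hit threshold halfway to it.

Risk: The threshold assumes that the mutant is fast solely because its pocket is empty. A fully assembled mutant may also have lost a slow partner, such as RNA polymerase II. A perfect pocket blocker might then leave mobility unchanged, and the screen would discard it.

Action: Validate the benchmark before setting any cutoff.

1. Affinity-purify both complexes through an unaltered subunit. Blot for endogenous partners, divide each signal by the amount of complex recovered, and compare replicates.
2. Confirm that your construct has lost both ligand binding and pocket-dependent activity.
3. If partner association has fallen, find another substitution that abolishes binding while preserving those contacts. Test two if you can afford it.
4. Repeat the mobility measurements with the validated mutants.

Decision: If they remain fast, use their speed to set the threshold. If they move like wild type, the pocket probably contributes little to overall mobility, so screen with a binding assay instead. Normal movement in a mutant whose binding defect is unverified supports neither choice.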